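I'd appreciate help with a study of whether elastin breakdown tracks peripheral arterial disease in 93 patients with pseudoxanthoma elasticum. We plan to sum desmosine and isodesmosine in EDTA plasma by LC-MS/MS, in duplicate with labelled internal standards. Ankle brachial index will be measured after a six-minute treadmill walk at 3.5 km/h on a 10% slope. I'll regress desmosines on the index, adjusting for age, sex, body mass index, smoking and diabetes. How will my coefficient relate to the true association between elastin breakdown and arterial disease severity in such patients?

I first weigh the sources of desmosine. Lungs and arteries each hold very roughly tens of grams of elastin, so lung release could compete. To distort the slope, though, it must track the ankle index after adjustment for age and smoking. Destructive lung disease is not typical of pseudoxanthoma elasticum, so I expect mostly added scatter.

Clearance takes hours, against six minutes of walking, so plasma reflects ongoing turnover. Still, a 20% fall in filtration could raise levels by up to roughly 25%. That would matter if it accompanied low indices, but renal function is usually preserved in this disease, and age and diabetes absorb some variation. Adding estimated filtration would check this.

The index itself is less stable. The walk covers 350 metres, which some patients won't finish, and ankle pressure recovers within minutes. Calcified arteries can also read high, although most remain compressible in this condition. An error of roughly 0.1 against a between-patient spread of 0.3 flattens the slope by only about 10%.

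I expect your coefficient to be a reasonable, slightly attenuated estimate of the true association, probably negative, with higher desmosines at lower indices. Measure pressures at a fixed, short delay, record walking time and flag incompressible vessels. The coefficient cannot establish which tissue released the desmosines.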